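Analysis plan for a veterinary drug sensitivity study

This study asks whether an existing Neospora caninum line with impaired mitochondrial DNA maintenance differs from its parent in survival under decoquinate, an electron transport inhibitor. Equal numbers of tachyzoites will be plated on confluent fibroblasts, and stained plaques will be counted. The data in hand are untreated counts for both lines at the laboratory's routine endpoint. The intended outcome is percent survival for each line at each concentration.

The primary analysis will use a late count under continuous drug. Plaque formation requires growth as well as survival, so the routine endpoint could record living but slowed parasites as killed and hide a difference between lines.

Drug will be added after invasion and left on until fixation. Separate vehicle plates and one treated set will be fixed at the routine endpoint. Spare treated plates will then be examined at high magnification. Healthy vacuole clusters without clearing will trigger longer incubation. Exposure will not be shortened, as that would measure recovery after washout.

The main treated plates of both lines will be fixed together once clusters in the spares become countable plaques. Day 12 is provisional, because it derives from one Toxoplasma lineage and may not transfer to Neospora.

Survival will equal 100 × treated plaques / vehicle plaques, with small plaques included and both fixation days reported. Plentiful early plaques will suggest resistance, and exclusively late plaques will suggest tolerance. Late counts cannot distinguish slow replication from quiescence followed by regrowth as the drug decays.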